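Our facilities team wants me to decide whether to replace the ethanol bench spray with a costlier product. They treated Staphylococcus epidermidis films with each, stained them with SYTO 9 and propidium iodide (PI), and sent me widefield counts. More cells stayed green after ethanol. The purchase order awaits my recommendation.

I can't rank the sprays yet. Barring substantial extracellular PI staining, each green fraction only caps survival, and each red fraction gives minimum damage. Cells apparently stripped of nucleic acids escape PI but retain SYTO 9 at their edges, where PI cannot replace it, so they look alive in widefield. Ethanol might simply leave more of these. Findings differ across labs, so I'll resolve the green cells from both treatments by structured illumination, move hollow ones into the damaged count, and compare colony counts before recommending a purchase.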